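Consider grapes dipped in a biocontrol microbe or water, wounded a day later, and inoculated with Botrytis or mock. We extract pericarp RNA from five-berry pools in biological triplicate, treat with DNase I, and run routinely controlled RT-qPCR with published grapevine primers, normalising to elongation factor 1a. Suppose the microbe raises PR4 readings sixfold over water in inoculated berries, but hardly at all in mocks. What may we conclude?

We may conclude that the microbe primes the berries for a stronger PR4 response to Botrytis. It does little to the transcript by itself, but treated fruit accumulates about six times as much once the pathogen is present.

The mocks make this reading possible. They too were dipped and wounded, so if the microbe simply switched PR4 on, or amplified its response to wounding, we would see the rise there as well. We might wonder about fungal RNA in the inoculated samples, particularly if the water-dipped berries carry more Botrytis. However, that RNA dilutes grape PR4 and grape elongation factor 1a equally and cancels in the ratio. To create a sixfold difference, the reference primers would have to give roughly five times as much fungal signal as plant signal in the water group, which is implausible for grapevine primers with routine specificity checks.

Provided the three pools agree, we can therefore report pathogen-dependent enhancement of PR4 expression in the pericarp at the time sampled, the pattern expected of defence priming.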